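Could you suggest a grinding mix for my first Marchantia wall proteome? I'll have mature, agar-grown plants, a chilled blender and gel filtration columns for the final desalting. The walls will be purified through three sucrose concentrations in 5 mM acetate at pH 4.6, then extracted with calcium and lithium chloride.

Start with what happens in the first seconds after the cells burst. When a side reaction bonds unwanted material to your target, sorting molecules by size later won't part them. It has to be prevented, by something that works in your particular buffer.

With these thalli, the unwanted material is oxidized phenolics. DTT alone leaves the extracts dark brown or almost black, probably because the tissue is rich in oxidizing enzymes and acidity weakens DTT. Your columns won't clear that color, and you risk losing identifications.

Make up the acetate with 0.4 M sucrose and 1% PVPP. Immediately before use, add 10 mM TCEP, which tolerates acid, plus 20 mM DTT and protease inhibitors. TCEP hydrochloride will pull the pH down, so bring it back to 4.6. Only then add the tissue and blend for 30 seconds at 4°C. Expect a light brown extract, and check for distinct bands on a gel.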